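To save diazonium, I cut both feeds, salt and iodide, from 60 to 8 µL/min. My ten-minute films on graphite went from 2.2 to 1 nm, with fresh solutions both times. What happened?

Most likely, the slower flow let iodine build up. Making aryl radicals with iodide also makes iodine, which traps them very quickly, and your mixture now spends 7.5 times longer in the channel. Very fast flow leaves too little time to mix and react, so thickness peaks at an intermediate flow, and you've probably dropped below it to about a monolayer.

The mechanism isn't certain, and reduced supply could contribute. More reagent is spent in solution and on the upstream walls, and the depleted layer above the surface thickens. That transport scales roughly with the cube root of flow rate, which alone would predict about 1.1 nm if thickness follows supply.

Also check the startup delay. At a combined 16 µL/min, just 80 µL between the junction and the graphite takes five minutes to fill, which would halve your real exposure. Prime both lines at 60 µL/min, then slow down and start timing once the mixture has reached the sample. Syringe pumps can pulse at low rates too, so use smaller syringes if the flow looks uneven.

To check, run a properly primed sample at 8 µL/min for 20 minutes and measure scratch depths near the upstream and downstream edges. If it approaches 2.2 nm, keep that recipe, using 160 µL of diazonium solution instead of 600. More likely it will stay thin, since growth after the first layer is slow and catching up could take an hour or more. Downstream thinning and a yellower outlet would fit iodine buildup, so raise the flow or move the junction closer to the graphite.

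The best flow depends on your chip, so compare 30, 45 and 60 µL/min per feed at ten minutes, then adjust thickness with run time. At 30, a run of 12 to 15 minutes would save 25 to 40% of the salt. For larger savings, a shallower channel restores the short residence time at low flow, at the cost of more back pressure. You could also return to 60 µL/min and make only what each run needs, since leftover solution often wastes more than the experiment uses. Whichever you choose, keep the two feeds equal so the mixing ratio stays the same.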